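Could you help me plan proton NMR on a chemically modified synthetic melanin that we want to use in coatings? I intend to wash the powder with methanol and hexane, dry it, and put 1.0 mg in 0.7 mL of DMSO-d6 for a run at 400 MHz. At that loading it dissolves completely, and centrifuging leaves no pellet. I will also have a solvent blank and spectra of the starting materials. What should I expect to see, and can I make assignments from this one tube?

A solution spectrum arises from whatever enters the liquid. When very little of a solid dissolves, a minor soluble compound can supply most of the signal. That is the difficulty with human brain neuromelanin, whose first DMSO extract can show peaks that are missing from later extracts of the same pellet.

Your powder dissolves completely. The tube holds the whole sample in its original proportions, so dissolution cannot enrich a trace component, and there is nothing left to extract again. Ordinary purity checks are enough.

1. Dry the powder well and dissolve it as planned. Prepare the blank from the same bottle of solvent, using the same kind of tube.
2. Record both with identical settings, collecting enough scans to see broad, weak features. If you intend to integrate, allow full relaxation between scans.
3. Mark residual DMSO at 2.50 ppm, water near 3.3 ppm, and anything else in the blank.
4. Check the remaining lines against methanol, hexane and your starting materials.
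5. Assign the product signals, adding HSQC where you need to know which carbon carries a proton. If an unexplained sharp line matters, a diffusion measurement can show whether it comes from something much smaller than the polymer.

Expect a heterogeneous polymer to give broad, overlapping bands, which may support assignments to types of proton more readily than to individual positions. Leftover small molecules usually give narrow lines that look tall even when little is present, so judge them by area. If you find appreciable starting material or wash solvent, purify or dry the product further, as you would after any synthesis.

Go ahead with the single tube, and make your assignments once those checks are satisfactory.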